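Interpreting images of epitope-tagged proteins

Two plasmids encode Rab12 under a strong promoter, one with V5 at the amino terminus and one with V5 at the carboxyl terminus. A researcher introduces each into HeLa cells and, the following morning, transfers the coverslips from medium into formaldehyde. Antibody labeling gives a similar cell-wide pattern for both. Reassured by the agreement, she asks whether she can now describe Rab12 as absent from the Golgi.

The telling detail is that both coverslips entered fixative with their cytosol still inside. Rabs shuttle on and off membranes, and abundant free Rab12 outshines the Golgi-associated share wherever the epitope sits. The two images agree because they share this background, which no detergent will clear once it is crosslinked.

She should reverse the order, permeabilizing and washing first and fixing last. Dilute digitonin suits the task because it preferentially perforates the cholesterol-rich cell surface.

The working solution is chilled 110 mM potassium acetate containing 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate. After two rinses, living cells spend 5 minutes on ice in this solution plus 40 µg/mL digitonin. They are rinsed, held for 5 minutes in a fivefold concentrate, and rinsed at normal strength. Fixation and labeling for V5 and TGN46 follow.

The resulting image shows only Rab12 that withstands extraction. Since the procedure has a mixed record across laboratories, anyone adopting it should establish that soluble GFP washes away and that Golgi morphology matches that of unextracted cells.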